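Something slow cannot be told from something inactive until you have waited long enough. E. coli mutants that resist sulfonamides can leave a drug-cleared zone empty at two days, when mutants resistant to most other antibiotics are already visible, and need about a week. Likewise, bacteria surviving near a meropenem disk may be unseen at the overnight reading but form colonies by 40 hours.

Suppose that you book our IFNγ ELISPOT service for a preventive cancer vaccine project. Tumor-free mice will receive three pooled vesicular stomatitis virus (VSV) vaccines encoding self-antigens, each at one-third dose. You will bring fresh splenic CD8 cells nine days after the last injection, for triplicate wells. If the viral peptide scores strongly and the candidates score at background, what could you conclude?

As with those plates, your one observation falls when the easy cases are ready. Antiviral cells are the prompt colonies, and the candidate wells may be zones that have yet to fill. You could conclude that vaccination took and that no candidate response was detectable on day 9. "Not immunogenic" might sell the candidates short.

In tumor-bearing mice, a CD8 response to a VSV-encoded self-antigen can build while antiviral responses would be waning, so that a pooled dose reads negative on day 10 and positive on day 30. The evidence is narrow, and the tumor itself may drive that rise, so your animals need their own check. Book a second cohort at about day 30, with dose-matched irrelevant-antigen controls harvested alongside. A delayed response should then exceed those controls. Retest remaining negatives individually at full dose before removing them from your list.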